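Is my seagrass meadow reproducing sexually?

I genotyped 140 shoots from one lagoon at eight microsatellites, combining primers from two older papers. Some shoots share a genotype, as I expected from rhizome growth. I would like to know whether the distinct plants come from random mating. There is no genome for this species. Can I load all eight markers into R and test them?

First check that you have eight separate loci. Primers developed without a genome can target overlapping DNA. Such markers are inherited together but permuted separately, which inflates the standardized index of association, r̄d. Eight markers make 28 pairs, so with similar variability, one fully redundant pair adds roughly 1/28, or 0.04. Clone correction will not remove that.

Provisionally keep one shoot per genotype, run poppr's `pair.ia`, and cross-tabulate alleles between markers. A constant size difference suggests one repeat scored twice. From each suspect group, retain one marker, judging by scoring reliability, then completeness, then diversity.

Return to all 140 shoots and redefine genotypes with the retained markers. Confirm that the genotype accumulation curve flattens, then clone-correct afresh. Run `ia(x, sample = 999)` on the full and corrected sets, relying mainly on the latter. Repeat with the alternative markers. Significance that requires both partners points to redundancy.

Since a strong pairwise association does not prove linkage, present the removal as a sensitivity analysis alongside the eight-marker result.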